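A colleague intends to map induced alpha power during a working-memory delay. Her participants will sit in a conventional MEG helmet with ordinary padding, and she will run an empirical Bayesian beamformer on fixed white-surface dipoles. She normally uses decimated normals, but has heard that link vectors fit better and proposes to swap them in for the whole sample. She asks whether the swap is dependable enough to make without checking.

I would check first. Links are a dependable improvement for strong visual and motor evoked responses recorded in head-casts and inverted with this beamformer. There, keeping white-surface normals sacrifices fit in nearly everyone, and refining them recovers next to nothing. Her design has induced activity and freer heads, so a benefit is only plausible. Those differences are no assurance that her usual normals are good enough, either.

She should take a few participants and decimate their pial surfaces by removing vertices, retaining the same vertices and triangulation on the white side. Each link is then the unit vector from a white vertex to its pial mate. Holding the white source positions constant, she should compute lead fields and invert three times, with decimated normals, full-resolution normals and links. Small angles between these are no reason to skip a run.

Taking decimated normals as the baseline, she should record every rise or fall in free energy larger than 3. I recommend switching the whole sample if an alternative comes out consistently ahead, and staying with her usual model if neither does.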